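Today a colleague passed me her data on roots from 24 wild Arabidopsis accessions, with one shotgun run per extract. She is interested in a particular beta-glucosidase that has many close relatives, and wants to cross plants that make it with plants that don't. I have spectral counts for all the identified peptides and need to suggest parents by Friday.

These counts come from real protein, which yields strong peptides along its length, and possibly from background, which scatters weak "unique" hits even without the gene. Two hits therefore won't establish presence, and I may never see zero.

Using only this enzyme's exclusive peptides, I'll plot each accession's coverage of the sequence seen in any run against its mean count over one fixed peptide set. If groups separate, strong and nearly complete means present, while faint and patchy means probably absent. I'll skip ambiguous plants and confirm the parents independently. Had she multiplexed with tandem mass tags, I'd compare intensities against same-batch negatives instead.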